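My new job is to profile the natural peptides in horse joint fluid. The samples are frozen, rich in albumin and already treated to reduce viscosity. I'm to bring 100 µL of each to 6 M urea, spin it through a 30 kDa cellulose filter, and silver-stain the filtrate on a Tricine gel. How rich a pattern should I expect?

I'll be describing an entire fluid from one fraction of it. When recovery depends on a property that varies among the targets, some kinds drop out of view. Seawater surveys meet this when the tiniest microbes pass through the collecting filter and are undercounted.

For me the deciding property could be stickiness. Peptides held by albumin or the membrane would never reach my gel, so I suspect I'll see fewer bands than the fluid warrants, and could wrongly call it peptide-poor.

In wound fluid, urea alone gives few bands, and adding 0.05% RapiGest or 0.1% trifluoroacetic acid beforehand yields more bands and more mass spectrometry identifications. Reduced binding is the probable reason, but I can't assume joint fluid behaves alike. I'll split one sample three ways, using urea alone and urea with each additive, and incubate for 30 minutes before spinning. If either enriches the pattern, extraction was limiting, and I'll adopt the buffer that gives the most unique peptides.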